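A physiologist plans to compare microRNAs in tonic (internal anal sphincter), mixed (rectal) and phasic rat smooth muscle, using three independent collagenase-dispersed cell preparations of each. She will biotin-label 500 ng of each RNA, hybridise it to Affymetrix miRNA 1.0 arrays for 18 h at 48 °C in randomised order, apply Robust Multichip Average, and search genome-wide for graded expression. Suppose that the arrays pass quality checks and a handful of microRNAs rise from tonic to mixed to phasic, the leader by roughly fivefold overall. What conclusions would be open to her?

I start with the collagenase, because it does more than free muscle cells. Warm digestion stresses them and also releases endothelial, neural and interstitial cells. Most mature microRNAs turn over more slowly than a digestion lasts, so I doubt that stress would build an ordered fivefold gradient. Contamination could, but only if the microRNA came mainly from a minor cell type whose share rose at least fivefold in the same order. That seems less likely in similarly dissected muscle, and cell markers would check it.

Next I consider the biotin tagging and the array surface. Both favour some sequences, but each microRNA is compared with itself across tissues, so those preferences largely cancel. Randomisation guards against processing drift, and Robust Multichip Average tends to compress fold changes.

I think she can conclude that these microRNAs are candidates whose expression varies inversely with tonic character, with the leader roughly fivefold higher in phasic than in sphincter preparations. The weaker hits are less secure, since a genome-wide search with three preparations per tissue will produce some ordered patterns by chance. She cannot yet say that any of them controls tone, as they might simply mark anatomical region. I would confirm them by RT-qPCR, then test mimics and inhibitors on muscle force.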